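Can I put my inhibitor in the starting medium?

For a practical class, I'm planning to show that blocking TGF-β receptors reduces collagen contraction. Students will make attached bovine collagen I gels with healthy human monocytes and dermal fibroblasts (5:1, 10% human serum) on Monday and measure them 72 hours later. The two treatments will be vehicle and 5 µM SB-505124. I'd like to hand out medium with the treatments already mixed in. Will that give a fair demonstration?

Rejecting this plan because inhibitors can fail when given at the start would be a mistake, and postponing the dose to Tuesday would cost you the demonstration.

That worry belongs to tofacitinib. In these same gels, 1 µM of that JAK inhibitor strongly inhibits contraction when added at 24 hours, whereas a starting dose leaves them contracting strongly. A class testing JAK, or trying to rule a pathway out, would need both addition times.

Your only drug is SB-505124 at 5 µM, which reduces contraction when it is added immediately and doesn't when it is added at 24 hours. Premixed medium gives it exactly the schedule it needs, so there's no call for an extra session.

Make up the media fresh, with the same solvent concentration in both. Have the students cast replicate gels and take care not to dislodge them, and keep a few spare for a viability check. Hand out the treated medium on Monday and measure on Thursday, as you planned.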